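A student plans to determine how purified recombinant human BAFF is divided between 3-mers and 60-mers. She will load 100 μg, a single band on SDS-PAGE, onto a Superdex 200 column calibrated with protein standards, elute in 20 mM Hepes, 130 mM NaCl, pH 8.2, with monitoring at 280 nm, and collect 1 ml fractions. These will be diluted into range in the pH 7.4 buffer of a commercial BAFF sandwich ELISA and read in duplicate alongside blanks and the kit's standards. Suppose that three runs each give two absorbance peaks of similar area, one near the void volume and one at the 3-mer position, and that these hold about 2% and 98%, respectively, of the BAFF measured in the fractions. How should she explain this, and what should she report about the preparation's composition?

The two measurements depend on different things. Absorbance counts BAFF subunits almost regardless of assembly, whereas the ELISA needs accessible epitopes and assumes that the sample behaves like its standard. Packing into a 60-mer can hide those epitopes, and dilution at pH 7.4 cannot be relied on to release 3-mers. A roughly fiftyfold weaker response would explain her numbers and is plausible for a buried capture site. Blanks and kit standards would still look normal.

Could the early absorbance be misleading instead? Scattering or contamination would have to supply about 98% of it. A particle roughly 20 nm across scatters too little, and the single band argues against another protein. Nucleic acid is unlikely to contribute that much, and an A260/A280 ratio would check it. Misfolded BAFF aggregates are harder to exclude, because Superdex 200 resolves poorly near the void.

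She should report approximately equal masses of 3-mer and large BAFF, probably 60-mer, under these column conditions, and attribute the 2:98 split to ELISA under-detection. To confirm this, she can compare both peaks on SDS-PAGE and repeat the capture at about pH 5.5, which dissociates 60-mers, treating the standards identically. The early peak's signal should rise sharply.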